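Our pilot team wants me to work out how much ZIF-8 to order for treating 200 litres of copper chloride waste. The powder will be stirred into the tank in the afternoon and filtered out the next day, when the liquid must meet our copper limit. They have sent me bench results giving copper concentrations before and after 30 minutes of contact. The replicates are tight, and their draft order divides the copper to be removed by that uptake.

The order depends on what the solid still holds the next day, and I have no measurement of that. ZIF-8 can take up copper rapidly and then let part of it go, probably because binding is weak and the framework breaks down. Tight replicates do not exclude this, and neither does excess powder.

For budgeting, I should allow for uptake ending about 20–25% under the half-hour value, which on simple division means a quarter to a third more powder. However, the evidence is narrow and laboratories disagree, so the actual order must rest on a test in our waste.

1. I'll set up replicate bottles at the proposed dose and the tank's pH and temperature. I'll sample at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours, filtering immediately.
2. I'll compute q = (C₀ − Cₜ)V/m, with C₀ the starting concentration, Cₜ the sampled concentration, V the volume and m the powder initially added. C₀V/m is merely the ceiling set by the copper supplied.
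3. I'll plot concentration before fitting anything. If it bottoms out and then rises by more than the scatter, copper is being released.
4. I'll take the design uptake from several successive late points that agree within error. This is the step that decides the order, and any earlier peak is only transient.
5. If uptake falls, I'll set aside pseudo-second-order parameters, since that model can only rise.
6. I'll compare diffraction patterns of fresh and spent powder, then weigh and digest the spent solid to balance copper and zinc. A changed phase means the plateau belongs to the transformed material.

My estimate for the tank is then m = (C₀ − C_target)V/q_plateau. Because changing the dose can move the plateau, I'll confirm that this dose meets the limit overnight on the bench before we buy.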